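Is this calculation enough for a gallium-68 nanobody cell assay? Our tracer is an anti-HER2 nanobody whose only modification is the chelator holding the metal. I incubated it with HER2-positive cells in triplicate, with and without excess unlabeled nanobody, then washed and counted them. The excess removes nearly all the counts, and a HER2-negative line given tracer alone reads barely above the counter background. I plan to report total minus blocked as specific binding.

Yes, go ahead. That subtraction becomes doubtful when a tracer carries a cell-penetrating peptide such as penetratin. Such conjugates can stick to cells lacking the receptor, and blocker can remove part of that sticking. You would then need to measure the drop on negative cells and deduct it.

Your nanobody carries no such peptide, and your negative cells hold almost nothing that a blocker could displace. Express both HER2-positive means as percentages of added activity per equal cell number, subtract blocked from total, and report the difference with its propagated error.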